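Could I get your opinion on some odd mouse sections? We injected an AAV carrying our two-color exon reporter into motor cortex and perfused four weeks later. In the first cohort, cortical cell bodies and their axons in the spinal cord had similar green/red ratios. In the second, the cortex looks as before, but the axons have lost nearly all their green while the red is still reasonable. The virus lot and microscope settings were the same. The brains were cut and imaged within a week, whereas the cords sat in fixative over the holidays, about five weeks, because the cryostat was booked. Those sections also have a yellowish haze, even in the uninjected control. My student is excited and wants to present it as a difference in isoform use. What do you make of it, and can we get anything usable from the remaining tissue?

This is very likely a fixation artifact, and I wouldn't present it as isoform use. Weeks in formaldehyde can quench GFP, and fluorescent proteins don't all suffer equally. Long fixation also raises autofluorescence, which explains the haze in your uninjected control and buries weak green signal further. The only tissue that changed is the tissue that was handled differently.

The cords may well be salvageable, because GFP often remains detectable by antibody after its fluorescence has gone. Move them into PBS with 0.02% azide at 4°C now, wash for a day or two, and cryoprotect in 30% sucrose. Stain a few sections with anti-GFP, starting around 1:500 to 1:1000 overnight, and use a far-red secondary to avoid most of the haze. Include the uninjected cord and, if you have any, first-cohort cord. If staining is weak, try citrate retrieval at pH 6 and 80°C for 20 to 30 minutes. Heat can destroy the remaining native fluorescence, so image first and stain for the red protein too. For the haze, try 0.1% Sudan Black B in 70% ethanol after staining, though it can add far-red background.

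Strong GFP staining in the red axons would show that the green isoform's protein is there and largely settle the matter. A negative would be inconclusive, since overfixation also masks epitopes. Either way, you can use this tissue for axon tracing and isoform presence, but I wouldn't compare its ratios with native fluorescence from cohort one. The cortical data should be fine.

For quantitative axon ratios you'll need fresh cords. Postfix brain and cord together in 4% PFA overnight at 4°C, cryoprotect, and freeze at minus 80°C, where they can wait for the cryostat. Your student could also split one fresh cord, fixing adjacent pieces overnight or for five weeks, to test the explanation directly. If a difference survives matched handling, follow it up at the RNA level, since axonal color also reflects protein transport and turnover.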